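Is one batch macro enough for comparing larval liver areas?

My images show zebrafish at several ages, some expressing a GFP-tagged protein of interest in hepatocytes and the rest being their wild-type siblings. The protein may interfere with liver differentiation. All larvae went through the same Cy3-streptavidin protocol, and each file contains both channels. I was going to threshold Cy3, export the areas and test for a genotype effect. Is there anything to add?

Accepted answer: Overlay the channels first, especially in your oldest transgenics. You are looking for GFP-positive liver that has no Cy3.

That stain relies on the cells' own biotin. Altered hepatocytes can lose the signal while wild types stain normally, as UHRF1-overexpressing ones do between days 5 and 7. Your macro would count this as missing tissue, and neither a new threshold nor hand tracing can recover an absent signal.

If Cy3 fills every liver at every age, go ahead. If it does not, do this:

1. Find an age when transgenics carry both signals, and outline their left lobes independently in each.
2. Take ln(GFP area / Cy3 area) per fish, then exponentiate the mean and its confidence limits. Departures from one should be small beside your expected effect, and the log ratios should be unrelated to size.
3. Given agreement, always measure GFP in transgenics and Cy3 in siblings, and say so in your methods. Without agreement, you need sections or a separate reporter in both groups.

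This substitution has little validation across lines or ages, so compare some older outlines with anatomy.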